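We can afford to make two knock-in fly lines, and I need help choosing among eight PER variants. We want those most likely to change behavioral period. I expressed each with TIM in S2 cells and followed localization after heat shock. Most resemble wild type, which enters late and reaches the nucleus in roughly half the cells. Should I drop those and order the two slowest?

Hold the order, because your ranking may be compressed. Such incomplete wild-type entry suggests that your subline could be low in importin α1, which imports TIM together with its PER cargo. Variants waiting at that bottleneck can all look normal. This explanation rests on little direct evidence, but it is cheap to check.

1. Immunoblot for importin α1, and repeat wild type with either full-length importin α1 or empty vector. If importin brings entry forward or raises its final level, capacity is limiting.
2. If so, retest all eight in that subline with an equal dose of constitutive importin. Run unsupplemented wells as well, in case the extra rescues subtle defects.
3. Two days after transfection, heat-shock for 30 minutes at 37°C. Fix immediately, hourly to four hours, and at six and eight.
4. Blind-count at least 100 cells per condition, separating uniform from nuclear, and rank variants by changes in onset and plateau.

Choose two with reproducible differences. A culture bottleneck need not set period, so examine behavior and pacemaker neurons in the resulting flies.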